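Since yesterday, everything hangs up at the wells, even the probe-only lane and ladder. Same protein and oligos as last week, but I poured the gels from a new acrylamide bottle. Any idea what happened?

The new acrylamide is the likely culprit, since a stuck ladder and free probe rule out your protein. Compare its label with the old one. Using 40% stock in a 30% recipe makes the gel a third more concentrated, and 19:1 instead of 29:1 or 37.5:1 tightens it further. Check that it actually contains bis, too. Recalculate for 5 to 6% and pour with fresh APS.

A somewhat tighter gel should still admit a short probe, though, so if nothing enters at all, look at the dye. If bromophenol blue also stays put, suspect the circuit: tape left on the cassette, a leaking upper chamber or a bad lead. Near-zero current and no electrode bubbles confirm that. Unusually high current and heat suggest overly concentrated buffer, so remake the 0.5x TBE, or whichever you use, for both gel and tank.

If the wells look ragged or slimy, polymerisation was poor. Allow 45 to 60 minutes to set, flush the wells with a syringe and pre-run for 30 minutes.

The quickest test is to pour one gel from the new bottle and one from a borrowed, working bottle, with everything else shared. Run only ladder and probe for 15 minutes at 100 V. If just the new one fails despite matching specifications, replace the bottle. A precast native gel will keep you going meanwhile.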